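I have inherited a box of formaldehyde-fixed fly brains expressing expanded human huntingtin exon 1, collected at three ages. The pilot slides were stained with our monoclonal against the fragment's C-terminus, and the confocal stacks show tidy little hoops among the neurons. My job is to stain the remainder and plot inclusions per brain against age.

Before counting, I need a second epitope. Hoops depend on the clone, and one clone may miss inclusions. I will co-stain with a pure proline-repeat antibody from another host species, without retrieval, alongside nontransgenic brains, and count objects seen in either channel. If it fills the hoops, antibodies can evidently enter, which suggests that rim and core offer different epitopes. If it does not, the cause stays open and I will try other clones. The evidence comes from cultured cells and one mouse model, so my flies need their own check.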